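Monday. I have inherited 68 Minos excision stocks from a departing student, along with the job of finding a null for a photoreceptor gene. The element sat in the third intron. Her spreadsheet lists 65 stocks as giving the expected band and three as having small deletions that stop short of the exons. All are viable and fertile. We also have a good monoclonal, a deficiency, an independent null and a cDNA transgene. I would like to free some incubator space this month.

I need to stain retinas from all 68 stocks before throwing any away. Her bands describe only the DNA around the insertion, and a cleanly excised line with intact exons can still lack protein. Viability tells me nothing if nulls are healthy. I know of only one allele like that, so I can't predict a yield, but the stain will show me.

First I'll check that the signal vanishes in our null. Each batch of homozygotes then gets null and wild-type controls, with unsaturated imaging. Taking S as retinal mean intensity minus background in the same image, I'll calculate (S_line − S_null)/(S_control − S_null). The scatter among wild-type animals sets my cutoff.

Anything repeatedly low gets crossed to the deficiency and the null, scored against heterozygous controls, and tested for cDNA rescue. For lines that fail to complement, I'll sequence the full locus, including introns, beside the parental chromosome and a verified precise excision. If only a tiny intronic change appears, I'll check its conservation and keep the allele, without claiming that the change is causal.

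My control stock must pass on staining and phenotype too.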